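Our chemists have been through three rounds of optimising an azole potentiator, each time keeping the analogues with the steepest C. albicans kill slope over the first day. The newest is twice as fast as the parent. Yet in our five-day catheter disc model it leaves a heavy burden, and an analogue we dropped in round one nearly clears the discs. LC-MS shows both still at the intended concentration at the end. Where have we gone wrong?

Most likely you have been selecting for speed of kill when you need lasting kill. The first-day slope describes the susceptible majority, whereas the five-day burden depends on the cells that survive it. A fast azole combination can plateau above a tolerant or persister population, or even allow regrowth by day three, while a slower one keeps counts down.

If the screen was planktonic, you may also have lost activity against slow-growing biofilm cells or penetration of the matrix. LC-MS of the medium argues against degradation but does not establish exposure inside the biofilm. Resistant outgrowth is less likely.

Run the parent, newest and dropped analogues with the same azole in planktonic culture and on established discs, including azole-only and untreated controls. Count at 0, 6, 24, 48, 72 and 120 hours, washing out drug before plating. Keep sampling cultures that look cleared, since undetected survivors can recover. Curves that cross in both formats implicate the selection metric. Failure only on discs points to biofilm, and restored killing after dispersal suggests matrix protection. Regrow and rechallenge survivors too: a repeat of the original curve supports tolerance or persistence, while reduced killing suggests heritable change.

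I would bring the dropped analogue back as a lead and rescreen the other rejects, ranking on day-five burden and regrowth after washout, and reporting speed separately. Break ties at the detection limit with larger plated volumes or lower potentiator doses. If the failure is biofilm-specific, move the primary screen to 96-well biofilms.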